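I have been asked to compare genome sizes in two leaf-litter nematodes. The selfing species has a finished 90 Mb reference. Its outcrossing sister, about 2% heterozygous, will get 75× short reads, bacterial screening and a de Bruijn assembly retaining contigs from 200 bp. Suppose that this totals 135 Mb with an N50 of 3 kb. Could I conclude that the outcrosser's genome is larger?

Only one side of my comparison requires merging dissimilar copies. An incomplete merger inflates a total, probably because the same region is represented more than once. Here the outcrosser's alleles could supply all 45 extra megabases, and I would credit the mating system with an artifact.

So I could not conclude it yet. A heterozygous assembly can shatter after one small parameter change, gaining about half its length in short duplicates while dropping real sequence. I will estimate size and heterozygosity from raw k-mers and assemble at neighbouring settings. Then I will remap the reads, remove duplicates and measure depth and SNP density. A truly larger genome should meet the expected values, an expanded assembly should fall below them, and collapsed regions should exceed them. I will report a difference only if the k-mer size and a contiguous assembly passing this check both support it.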